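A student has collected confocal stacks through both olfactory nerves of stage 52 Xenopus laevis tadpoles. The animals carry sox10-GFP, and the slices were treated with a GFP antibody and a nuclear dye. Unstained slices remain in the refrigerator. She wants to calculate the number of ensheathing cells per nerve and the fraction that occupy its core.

A cell enters the count only if it expresses the label. Thus, at each depth, counted cells = ensheathing cells × fraction labeled + other labeled cells. For sox10-GFP that fraction appears tiny, because only a few round, largely superficial cells of uncertain identity show up. Anti-GFP cannot brighten cells lacking GFP, so the marker must change. She should stain for vimentin and count nuclei of fusiform cells wrapping axon bundles, expecting about 300 across all depths, then divide the core count by the total. Laboratories report mixed results, so she should verify the mismatch in double-labeled slices.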